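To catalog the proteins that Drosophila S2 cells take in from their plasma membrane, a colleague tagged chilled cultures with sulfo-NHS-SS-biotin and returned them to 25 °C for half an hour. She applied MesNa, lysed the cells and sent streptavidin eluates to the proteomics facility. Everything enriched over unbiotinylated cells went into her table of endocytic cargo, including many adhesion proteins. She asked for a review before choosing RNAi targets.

A protein reaches these eluates with its biotin intact either because it was sheltered inside the cell or because reduction missed it outside. Unbiotinylated cells reveal only nonspecific bead binding, so an abundant adhesion protein could pass her filter without ever moving.

She should first size the problem by flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin. Setting unstripped cells to one, labeled cells stripped without warming give r, and warmed, stripped cells minus that background give f. A nonreducing blot beside serially diluted, unstripped lysate provides a second estimate of r.

The false portion is r(1 − f)/[f + r(1 − f)]. At 5% uptake, expect about a fifth from a 1.5% residual, but only a fiftieth from 0.1%. If her value is troublesome, the repeat should include step 3 below. Cells stay at 0–4 °C, and the PBS contains calcium and magnesium.

1. Chill for 10 minutes. Give three dark, 10–20 minute incubations in fresh 300 mM MesNa, 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA, watching for cell loss.
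2. Rinse, add 5 mg/mL iodoacetamide for 10 minutes in darkness, and wash.
3. Mask exposed biotin for 30 minutes with 25–50 µg/mL free streptavidin in PBS with 1% BSA. Membranes must be intact. Wash five times so that none remains to occupy real cargo in the lysate.
4. Extract in reductant-free RIPA for 20 minutes and clear for 10 minutes at 18,000 × g.
5. Dilute 1:4 in PBS with protease inhibitors and bind to immobilized streptavidin. After detergent and high-salt washes, release with 150 mM MesNa in PBS with 0.1% Triton X-100.
6. Take a never-warmed culture through identical handling, subtract its area from each peptide, and set aside candidates that barely exceed it.

Results vary among laboratories, and masking may behave differently in fly cells. She should find a dose that brings the cold control down to unlabeled levels while sparing internal staining. Boiled SDS samples are a poor test, because heating can uncover masked biotin.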